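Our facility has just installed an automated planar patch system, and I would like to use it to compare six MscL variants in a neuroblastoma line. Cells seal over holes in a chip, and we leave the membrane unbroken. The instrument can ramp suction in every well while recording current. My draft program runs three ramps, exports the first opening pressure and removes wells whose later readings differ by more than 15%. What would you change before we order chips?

Each well's current comes from a membrane patch still backed by cytoskeleton, which probably resists stretching at first. Early ramps therefore tend to yield small, ragged partial responses with similar thresholds across variants. Continued cycling can produce large, low-noise full responses that close promptly and expose the differences. Your filter could remove the most informative wells.

Delete that filter, and reject sweeps for failing to recover to baseline instead. Use a pilot chip to set the peak suction, ramp speed, pause and number of cycles, beginning with around ten. Pressures established for pipettes may not suit your apertures.

Export every trace and assign its class from shape, with variant and pressure masked. Calculate separate partial and full mean onset pressures for each well, and base the comparison on the full means. Leave that entry empty for wells that never convert, and report their frequency along with how many cycles the others needed.

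This extrapolates from sparse pipette evidence. Confirm that full thresholds level off and that identically cycled reporter-only cells stay quiet.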